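A microscopist looking for scabies naturally assumes that a checklist of mites, eggs and fecal pellets covers the evidence. But scraping cuts mites apart and hatching breaks shells, so a slide holding only fragments can be searched completely and called negative. Any test built around familiar forms can overlook the rest, however plentiful they are.

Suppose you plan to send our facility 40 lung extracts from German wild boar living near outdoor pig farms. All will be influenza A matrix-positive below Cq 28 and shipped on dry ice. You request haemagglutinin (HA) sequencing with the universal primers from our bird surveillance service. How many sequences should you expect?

Possibly very few. The primers are our checklist, drawn up mainly for avian viruses, and any swine lineages in your boar are the fragments. You could lose those lineages and conclude that boar carry mostly bird viruses. Unlike a slide, a failed reaction leaves nothing to reread, so the test itself has to change.

On European domestic pig swabs, universal HA primers can fail most of the time, even on strong positives, probably through mismatch. For boar this is only a suspicion, so send a pilot batch. If another segment amplifies where HA fails, we will check primer fit. We would then pool one pair each for avian-like H1, human-like H1, pandemic H1 and H3, designed from recent regional sequences to span 180–230 bases across the cleavage site, at 0.2 µM per primer.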